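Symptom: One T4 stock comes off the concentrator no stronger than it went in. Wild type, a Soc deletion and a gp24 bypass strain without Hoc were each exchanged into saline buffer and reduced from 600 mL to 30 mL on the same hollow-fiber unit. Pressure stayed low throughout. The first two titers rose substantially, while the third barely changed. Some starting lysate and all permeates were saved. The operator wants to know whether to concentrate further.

Likely cause: T4 missing both gp24 and Hoc can be inactivated under flow, although losing Hoc barely affects heat or pH tolerance. Further pumping may cost more phage.

Diagnosis: Calculate recovery as (final titer × final volume)/(starting titer × starting volume). A flat titer after twentyfold concentration means only about 5% remains. Plate the permeate to detect leakage and a system rinse to detect holdup. Hold unpumped phage in the same buffer, at the same temperature and for the same time, to check those conditions. Any remaining loss peculiar to this mutant points to mechanical damage. Normal electron micrographs do not exclude fragility.

Remedy: Load the saved lysate onto gravity-fed Sepharose 4B equilibrated in the final buffer, over several runs if necessary, and collect the void-volume peak. Store it cool. If it is too dilute for the assay, grow a richer lysate or try another concentration method on an aliquot first.

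Prevention: Return this strain to the cartridge only after repeated pilots beside wild type recover enough infectious phage. Supporting evidence is limited, and lower shear or added magnesium remains untested.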